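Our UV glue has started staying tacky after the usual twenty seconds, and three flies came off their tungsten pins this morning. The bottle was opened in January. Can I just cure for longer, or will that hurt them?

A little longer is usually fine, but prolonged UV can heat the fly and affect its vision. Try two or three 10-second bursts a few seconds apart, aimed away from the eyes. Since twenty seconds used to work, though, I'd suspect the lamp first and the glue second.

1. Check the lamp. Charge it or replace the batteries, clean any glue off the tip with it switched off, and restore the usual working distance. If a drop on a spare pin cures only under a borrowed lamp, yours is the problem.
2. Compare old and fresh glue under the same lamp. If only the old glue stays soft, replace it. Store the bottle dark, as the label directs, and work from small aliquots.
3. Poke a cured drop. A tacky film over a hard interior is normal oxygen inhibition in acrylic glues. In that case, blame the bond, and scrape the pins clean, roughen them lightly and wipe them with ethanol. Check that the cold plate isn't leaving condensation on the thorax.

For today, use the smallest drop that holds and give every group the same exposure, checking that the flies fly normally afterward. If it takes more than about twice your usual time, replace the lamp or glue before mounting experimental flies.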